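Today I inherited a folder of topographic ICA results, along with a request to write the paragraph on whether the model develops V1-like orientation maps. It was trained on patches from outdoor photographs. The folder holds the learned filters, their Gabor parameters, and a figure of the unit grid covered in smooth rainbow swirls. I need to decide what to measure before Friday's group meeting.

I could count those swirls, but that treats the grid as cortex, which requires smooth retinotopy throughout. This model keeps positions orderly only locally. Two distant swirls might describe the same pixels with opposing orientations, leaving salt-and-pepper in visual space.

So I will take the good fits, scatter them at their fitted (x, y) centers, and color them by orientation without smoothing. Then I will test clustering there against orientations shuffled over those same centers. My paragraph will follow that result, with the grid shown only for comparison.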